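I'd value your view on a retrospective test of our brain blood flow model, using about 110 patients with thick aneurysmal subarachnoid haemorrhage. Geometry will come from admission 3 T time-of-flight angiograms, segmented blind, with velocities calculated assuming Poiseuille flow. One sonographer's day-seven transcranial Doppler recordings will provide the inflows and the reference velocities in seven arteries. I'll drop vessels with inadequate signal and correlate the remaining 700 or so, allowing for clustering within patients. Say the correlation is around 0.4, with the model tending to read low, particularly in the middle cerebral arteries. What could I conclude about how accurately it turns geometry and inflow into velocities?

Let's put the inputs on a timeline. We have geometry from admission, and inflows and reference velocities from day seven. The flows are matched in time, but we are assuming that the arteries keep their calibre for a week. In many patients that would be reasonable. After thick aneurysmal subarachnoid haemorrhage, though, admission usually precedes vasospasm, and day seven falls near its peak.

How much narrowing would matter? At a given flow, velocity varies inversely with diameter squared. A 20% narrowing raises it by about 56%, and a 30% narrowing doubles it. Resistance varies with the inverse fourth power, so uneven spasm also redistributes flow between branches. Narrowing of that size is common with thick clot, and the middle cerebral arteries are often involved.

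So we would be pushing day-seven flow through vessels that are too wide. Even a perfect model would read low, and because spasm varies between vessels and patients, the correlation would fall too. That is the pattern we are supposing. Blinding, a single sonographer and allowance for clustering don't restore the missing geometry.

We should also check that we compare like with like, since the Doppler envelope tracks the fastest blood, and Poiseuille centreline velocity is twice the cross-sectional mean. A mismatch would make the model read low everywhere, but a uniform factor wouldn't weaken the correlation.

We could therefore conclude only that admission geometry with day-seven inflows predicts day-seven velocities modestly. Vasospasm is the likeliest reason for the middle cerebral shortfall, and we can't separate it from model error, so 0.4 doesn't measure the model's accuracy. For that, we need Doppler within hours of the angiogram, either at admission or alongside repeat imaging around day seven. Looking separately at patients without spasm on independent imaging would be a useful fallback.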